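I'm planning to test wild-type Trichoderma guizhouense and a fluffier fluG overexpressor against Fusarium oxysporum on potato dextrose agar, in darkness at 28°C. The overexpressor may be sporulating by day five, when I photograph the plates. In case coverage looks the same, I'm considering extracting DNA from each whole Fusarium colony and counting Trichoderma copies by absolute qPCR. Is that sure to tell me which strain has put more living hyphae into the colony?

No. It can reveal a difference that coverage misses, and you should do it, but DNA also comes from spores and dead cells.

Without it, you could wrongly call the strains equal. In this system, the strain with thicker aerial growth can colonize more heavily while appearing to cover the same area, though the evidence is thin. Trichoderma can also enter an F. oxysporum colony along the agar, out of the camera's view. Whether that explains differences between strains isn't established.

Here is how I would proceed.

1. Validate the assay. Confirm that the primers amplify both Trichoderma strains and give no product from Fusarium alone. Check that dilutions of a known standard give a reliable curve and that your extracts don't inhibit the reaction.
2. Set up three or four plates per strain for DNA, plus spares, because harvesting destroys the culture.
3. Photograph them five days after adding Trichoderma and note any sporulation. Run image analysis, since it might catch coverage differences too small to see.
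4. Harvest the whole Fusarium colony, including the overlying Trichoderma and growth along the agar. Scraping only the top could leave some behind.
5. Extract the DNA, read copies per reaction from the standard curve, and correct for dilution and the fraction of extract used to get copies per colony.
6. If extra DNA coincides with sporulation, repeat with an earlier harvest before attributing it to hyphae.
7. To locate the growth, examine vertical sections of the contact zone at days 3 and 5, with one fungus labeled with mCherry and the other with EGFP. This is qualitative and needs transformed strains.

If counts and coverage agree, use coverage routinely for these strains on this host at that time point. Otherwise, report both, and describe the qPCR result as Trichoderma DNA per colony.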